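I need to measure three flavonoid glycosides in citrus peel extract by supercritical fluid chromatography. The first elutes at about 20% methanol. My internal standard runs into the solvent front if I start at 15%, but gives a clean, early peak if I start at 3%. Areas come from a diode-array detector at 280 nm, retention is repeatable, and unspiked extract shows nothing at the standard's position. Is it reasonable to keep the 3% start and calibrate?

Yes, keep it. A low start becomes a concern when areas come from electrospray mass spectrometry. There, a mobile phase consisting mostly of CO2 can make the spray pulse, so an early standard has erratic areas despite steady retention, and one would start a few points below the level the first analyte needs. Your areas come from absorbance in a flow cell, so no spray is involved in the measurement. Starting higher would only cost you a well-separated standard.

Go ahead with ordinary internal standard calibration. Add the same amount of standard to every calibrant and extract, and prepare calibrants spanning the expected concentrations. Run them all from 3%, allowing the column to re-equilibrate between injections. For each glycoside, plot its area divided by the standard's area against concentration, and read the extracts from that line. As in any validation, make about six replicate injections to establish precision, and check recovery with spiked extract. If these meet your acceptance limits, run the peel samples.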